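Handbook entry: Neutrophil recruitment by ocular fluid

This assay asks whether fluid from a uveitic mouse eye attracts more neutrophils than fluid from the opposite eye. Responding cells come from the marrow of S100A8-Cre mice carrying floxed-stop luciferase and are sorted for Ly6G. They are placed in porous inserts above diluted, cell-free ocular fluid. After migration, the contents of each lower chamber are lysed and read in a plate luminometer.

Use the S100A8-Cre cells with an ordinary standard curve. This line causes difficulty when eyes are imaged in living mice, where light from neighboring tissue may conceal the infiltrate and LysM-Cre gives better contrast. Here, sorted neutrophils are the only source of luciferase, so there is no reason to change drivers.

1. Load the same number of viable cells into every insert, because unequal input would look like unequal attraction.
2. Run fluid from both eyes of a mouse on the same plate, so that each pair shares its handling. Include medium alone to measure spontaneous migration.
3. Prepare a dilution series from the same cell batch, because light output per cell can differ between preparations.
4. Lyse samples and standards alike, and read them in opaque wells at a fixed interval after adding substrate. This limits cross-talk and timing errors.
5. Subtract the reagent blank, and convert light to cell number within the curve's linear range, where the conversion is reliable.
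6. Compare the percentage of cells migrating within each pair, because this controls for differences between fluid donors.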